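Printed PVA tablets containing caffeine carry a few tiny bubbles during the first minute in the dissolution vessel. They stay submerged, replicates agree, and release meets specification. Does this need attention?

No, this needs no attention. A few tiny bubbles are normal as water displaces air from the grooves and small voids between printed layers. They would matter if they made the tablets float or kept part of the surface dry, but yours are brief, the tablets stay submerged, and the results are consistent and within specification.

Note the observation in your run record and carry on with the same method, including your usual degassing. There is no reason to add sinkers or repeat the runs. Just watch the first run if you later reduce the infill, since more enclosed air can make a tablet float.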